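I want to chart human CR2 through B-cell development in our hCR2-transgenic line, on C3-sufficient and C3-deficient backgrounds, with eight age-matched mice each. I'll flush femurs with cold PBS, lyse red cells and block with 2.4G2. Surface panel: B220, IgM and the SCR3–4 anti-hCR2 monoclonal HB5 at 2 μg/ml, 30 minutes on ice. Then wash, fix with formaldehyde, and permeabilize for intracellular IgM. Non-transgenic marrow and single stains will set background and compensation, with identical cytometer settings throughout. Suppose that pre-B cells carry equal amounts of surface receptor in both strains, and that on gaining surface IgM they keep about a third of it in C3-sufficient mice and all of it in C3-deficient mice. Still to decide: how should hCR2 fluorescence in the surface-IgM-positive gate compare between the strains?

Your comparison depends on HB5 seeing the receptor equally well in both strains. Mouse C3 fragments can bind human CR2, so I did consider whether bound ligand could mask it in the C3-sufficient mice. However, C3d binds SCR1–2, whereas HB5 recognizes SCR3–4 and can bind ligand-occupied receptor. To mimic a threefold loss, bulky complexes would have to obstruct that separate epitope on about two thirds of the receptors throughout staining, which is unlikely in washed marrow cells.

The other question is whether intracellular staining could blur your gate, since pre-B cells contain cytoplasmic μ chain. Provided the surface and intracellular anti-IgM reagents carry different fluorophores, your order of steps keeps those populations distinct. HB5 is also bound and washed before permeabilization, so internal receptor will not contribute appreciably.

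You should therefore see hCR2 fluorescence in the surface-IgM-positive gate at about one third of the C3-deficient level in C3-sufficient mice, after subtracting the background of the same gate in non-transgenic marrow. Pre-B cells should stain equally in the two strains, with the signal holding steady on gaining surface IgM in C3-deficient mice and falling roughly threefold in C3-sufficient mice.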